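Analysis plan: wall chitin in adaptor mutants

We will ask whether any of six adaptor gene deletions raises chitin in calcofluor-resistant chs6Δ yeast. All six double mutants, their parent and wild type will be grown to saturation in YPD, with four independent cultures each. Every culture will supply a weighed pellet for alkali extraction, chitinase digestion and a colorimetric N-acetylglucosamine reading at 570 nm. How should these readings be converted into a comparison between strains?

Comparing raw absorbances would confuse a larger pellet with a higher chitin content. We will subtract the blank, convert readings to N-acetylglucosamine with a standard curve, divide by pellet mass and express each value relative to the wild-type mean. Weak suppressors can be missed when growth on YPD with calcofluor decides which strains count, but here every strain has its chitin measured directly. No additional plate test is needed. We will compare each double mutant with the chs6Δ parent and report the difference with a confidence interval based on the independent cultures.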